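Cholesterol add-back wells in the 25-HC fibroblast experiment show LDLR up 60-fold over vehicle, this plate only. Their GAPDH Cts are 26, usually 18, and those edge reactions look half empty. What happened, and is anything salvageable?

The 60-fold rise is almost certainly a normalisation artefact from evaporation, most likely because the seal lifted at the plate edge. GAPDH coming up eight cycles late inflates the ratio about 256-fold by itself. Getting only 60-fold implies that LDLR came up about two cycles later than in vehicle, although you can't tell its true level from damaged wells.

The experiment is probably salvageable, because your remaining cDNA should be unaffected. Rerun those samples in interior wells, in triplicate, with vehicle and 25-HC-only samples on the same plate. Include LDLR, GAPDH and ideally a second reference such as RPLP0. That also separates the possible causes:

- If GAPDH returns to about 18, the fault was on the plate. Loose film or dried residue on the original points to evaporation, while low volumes under an intact seal suggest underfilling, often from a loose multichannel tip.
- If both references stay late in full wells, the cDNA is poor or dilute. Check the RNA concentration and repeat the reverse transcription with equal input.
- If the RNA yield was also low, check for cell loss in the add-back cultures, and repeat the treatment with a fresh or lower dose of cholesterol if they looked unhealthy.

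On the existing plate, exclude every visibly low-volume well, whatever its result. You can keep full wells with normal amplification and melt curves and replicates within about 0.3 to 0.5 cycles, so the vehicle versus 25-HC comparison may stand. Don't substitute the usual GAPDH Ct of 18 to recover the add-back values. If cDNA is short, dilute all samples equally, since a fourfold dilution costs only two cycles.

For the rerun, press the film down with an applicator, especially around the rim, spin the plate, and check volumes before and after cycling. If the edges dry out again, check the heated lid and that the film suits your plates.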